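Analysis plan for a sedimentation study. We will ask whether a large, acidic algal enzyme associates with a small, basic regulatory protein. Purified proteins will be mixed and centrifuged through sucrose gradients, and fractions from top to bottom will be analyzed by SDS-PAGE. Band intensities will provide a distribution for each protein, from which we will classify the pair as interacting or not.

The main comparison will be between gradients containing 5 mM NaCl and our standard salt. A standard gradient alone could miss a complex held by charge. In gel filtration, adenovirus C5 hexon and human lactoferrin remain associated at 5 mM but largely separate at 10 mM. They are salt-sensitive without resin too, although their limit is not established for gradients or other proteins.

For the low-salt condition, both proteins will be dialyzed into 20 mM HEPES, 5 mM NaCl, pH 7.2, and the sucrose solutions will use that buffer. We will count ions from all additives and drop this condition if the proteins aggregate. Each protein will also run alone in both buffers.

Binding will require the small protein to move with the enzyme beyond its control position. Disappearance from the top fractions will not suffice.

If both conditions show binding, we will keep standard salt. If neither does, we will try an equilibrium solution assay before concluding. If only 5 mM does, we will raise NaCl in small steps, work below the limit, and confirm independently, reporting low-salt association with specificity and physiological relevance unresolved.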